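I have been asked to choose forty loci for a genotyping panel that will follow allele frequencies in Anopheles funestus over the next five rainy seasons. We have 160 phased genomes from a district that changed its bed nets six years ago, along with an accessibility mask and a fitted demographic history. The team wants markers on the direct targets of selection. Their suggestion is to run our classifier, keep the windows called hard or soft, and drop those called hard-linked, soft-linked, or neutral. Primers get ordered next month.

Before filtering anything, I need to retrain with nine classes: the existing five, partial hard, partial soft, and a linked class for each partial type.

The alleles worth monitoring are still segregating, yet our model has only seen sweeps that fixed. I might hope that an unfinished hard sweep would survive our filter as a soft call, but that is rare. Most get called linked even when perfectly centered, probably because one common haplotype among diverse others resembles a completed sweep's flank. I would be discarding the very loci the panel is for.

I'll simulate about 2,000 regions per class under our fitted history, each with 11 subwindows. The selected site goes in the middle, or in a random flanking subwindow for linked classes. I'll draw partial sweeps' final frequencies uniformly from 0.20 to 0.99, and soft sweeps' starting frequencies up to 0.20. Every simulation gets our missing-site masks and estimated mispolarization rate.

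For features, I'll use diversity, frequency-spectrum, and linkage statistics, plus iHS and SAFE summaries, which our phasing allows. On its own, iHS would locate targets poorly. Then I'll normalize each statistic across subwindows, put related statistics in adjacent rows, and train a convolutional network.

That should recover most partial hard sweeps with little loss on the original classes, though I may label only about half of the partial soft ones correctly. Results differ between labs, so I'll compare both models on held-out simulations, keeping every sweep type and position separate in the confusion matrix. I'll also simulate intermediate frequencies specifically, since those matter most for monitoring.

If the gain holds, I'll shortlist from all four centered sweep classes. Before ordering primers, I'll inspect neighboring windows, where some confusion will remain, and consider whether introgression or balancing selection could explain each partial call.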